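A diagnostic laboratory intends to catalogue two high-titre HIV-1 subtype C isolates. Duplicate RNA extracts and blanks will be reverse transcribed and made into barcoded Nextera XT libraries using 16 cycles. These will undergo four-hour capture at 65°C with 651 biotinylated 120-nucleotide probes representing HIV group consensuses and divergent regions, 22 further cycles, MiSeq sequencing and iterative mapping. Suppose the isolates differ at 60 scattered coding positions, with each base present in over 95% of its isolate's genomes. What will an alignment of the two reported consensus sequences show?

A consensus changes only if a wrong base overtakes the true majority, so the question is whether capture or 38 cycles of amplification could make that happen.

Capture does favour well-matched fragments, but 120-nucleotide probes tolerate several mismatches, and subtype C is well within the panel's scope. Sixty differences across roughly 9,000 bases amount to less than one per probe length. A minority base starting below 5% would need about a twentyfold advantage to win, far more than one mismatch would give. Capture may make depth uneven, but the reads still report the viral fragment's own sequence.

Polymerase errors are rare and scattered. High-titre isolates supply many independent templates, so an error in any one contributes a tiny share of the reads. Iterative mapping reduces bias towards the starting reference, while duplicates and blanks would expose a mix-up or contamination.

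The alignment will therefore show the 60 true coding differences, with each isolate carrying its own majority base and the remaining covered sequence matching. Duplicate extracts should agree.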